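Antibody staining is used to map the signalling protein mTOR within stressed cells. One antibody lights up lysosomes and another lights up stress granules, so either alone makes one compartment look empty. Access to their binding sites possibly differs, though cross-reaction is not ruled out. Seeing one population of a protein is no assurance of seeing them all.

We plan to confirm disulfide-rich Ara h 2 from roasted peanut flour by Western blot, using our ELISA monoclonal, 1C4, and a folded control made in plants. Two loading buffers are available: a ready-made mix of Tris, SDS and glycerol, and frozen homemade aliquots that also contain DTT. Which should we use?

Again, one antibody must recognise two populations.

| Cell staining | Blot |
|---|---|
| Lysosome-staining antibody | 1C4 |
| Visible lysosomal pool | Recombinant control |
| Overlooked granule pool | Natural protein |
| "Granules lack mTOR" | "This isn't Ara h 2" |

The match warns of a false negative, but supplies neither a mechanism nor a buffer.

Choose the homemade aliquots. It is an unexplained property of 1C4 that it can miss roasted-peanut Ara h 2 without reduction while still detecting the recombinant. The fold, the ELISA and a positive control therefore give no licence to skip DTT, and no change of antibody is needed. Bring samples to 75 mM DTT, heat at 95 °C for 10 minutes, and load 2 µg. Two bands near 16–18 kDa would support identity.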